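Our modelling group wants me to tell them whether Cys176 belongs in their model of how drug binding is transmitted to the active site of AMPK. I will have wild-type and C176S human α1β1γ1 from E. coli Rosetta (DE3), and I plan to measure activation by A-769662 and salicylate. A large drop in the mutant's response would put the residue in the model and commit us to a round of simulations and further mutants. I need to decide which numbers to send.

I must match phosphorylation before measuring anything the modellers will use. As purified, wild-type carries substantial phosphate on β1-Ser108 and C176S has none detectable. That phosphate stabilises the drug-binding pocket, so I expect the untreated mutant to respond poorly to either drug alone. Sending those numbers could build a missing phosphate into the model as a direct role for Cys176 in transmitting the signal.

I will purify the proteins in parallel and check the mutant with A-769662 plus AMP, which activate it synergistically without pretreatment. Next I will try CaMKK2 and MgATP on both, following pThr172 and pSer108 against total β until each levels off. I want mass spectrometry to confirm equal occupancy if it is available, as the substitution could change antibody binding. After CaMKK2 treatment, A-769662 should activate the mutant on its own.

Only then will I run the two drug titrations. I will send those curves with their occupancies, and recommend including Cys176 only on the strength of a difference that survives matching.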